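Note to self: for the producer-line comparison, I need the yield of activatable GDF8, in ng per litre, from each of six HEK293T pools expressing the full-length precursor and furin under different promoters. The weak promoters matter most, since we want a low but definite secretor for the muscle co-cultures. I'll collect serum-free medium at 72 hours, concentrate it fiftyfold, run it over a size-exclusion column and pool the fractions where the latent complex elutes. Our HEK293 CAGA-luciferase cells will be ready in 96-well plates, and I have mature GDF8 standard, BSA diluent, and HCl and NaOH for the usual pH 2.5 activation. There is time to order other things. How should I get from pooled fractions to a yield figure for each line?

Your pooled fractions should contain GDF8 held inactive by its cleaved propeptide, and acid should release it for reading against the mature standard. Since the weak promoters matter most, the question is what else could produce a small, convincing signal.

Serum-free medium removes bovine growth factors, but HEK293T cells can secrete their own latent TGF-beta. The concentrator will retain it, and its small latent complex, around 100 kDa, is close enough to latent GDF8, around 80 kDa, that the column is unlikely to separate them. Acid activates it too, and CAGA cells respond to very little TGF-beta. A pool making almost no GDF8 could therefore look like your ideal low secretor.

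An unacidified sample would not expose this, because both signals depend on acid. Subtracting parental medium is also unreliable, since the pools may differ in cell number and furin, which processes TGF-beta as well. A receptor kinase inhibitor such as SB431542 would silence both, so the discrimination has to happen at the ligand.

The other ingredients worry me less. HCl and NaOH leave salt, but dilution and matched buffer handle that. BSA may carry trace activity, but it is also in the standards and blanks. Free activin should mostly elute later, and uncleaved precursor should stay largely silent, which suits your definition of activatable.

Order a pan-TGF-beta neutralizing antibody such as 1D11 and include it in excess in every well, standards included. Acidify, neutralize, preincubate with antibody and read serial dilutions against identically treated GDF8. Multiply the concentrations within the curve's working range by all dilution factors and the pooled volume, then divide by the litres of starting medium. Report this as recovered activatable GDF8, since processing loses some. As the one check, order a GDF8-specific neutralizing antibody for parallel wells, and accept a low secretor only if its remaining signal falls to baseline. I can't tell how large the TGF-beta background will be, but I am fairly confident this will give you a trustworthy ranking.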